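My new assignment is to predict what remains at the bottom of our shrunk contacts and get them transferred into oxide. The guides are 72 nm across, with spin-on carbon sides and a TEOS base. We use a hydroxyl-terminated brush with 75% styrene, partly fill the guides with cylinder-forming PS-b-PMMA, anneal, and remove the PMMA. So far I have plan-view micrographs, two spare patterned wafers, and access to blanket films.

I must treat the sides and base as separate surfaces. The styrene fraction does not tell me how either wets, and the carbon could favor PS while the TEOS still favors PMMA. Poorer grafting on oxide might explain such a difference, though that is unproven.

That pairing sounds helpful for anchoring the cylinder, but the base would recruit its own sheet of PMMA. The PS ends of those chains would crowd above it and block the contact. I could have roughly ten times the brush thickness down there with perfect micrographs.

1. I will cut blanket carbon and TEOS coupons and graft half of each set exactly as we graft the wafers.

2. I will apply lamellar PS-b-PMMA at 1.25 L0, where L0 is its period, then anneal and use the optical microscope. With PS on top, PS-wetting surfaces favor whole periods and produce islands. PMMA-wetting surfaces favor half-integer periods and produce holes. A hot anneal weakens the top surface's preference, so untreated oxide will be my known PMMA-wetting control.

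3. If the sides favor PS and the base favors PMMA, I will expect a thick plug. Making the base neutral or PS-wetting might shrink it, but only simulations support that fix, so I would need a section to verify it. If the sides favor PMMA, this prediction does not apply.

4. I will send a developed wafer for cross-sectional TEM and measure from the bottom of the opening to the oxide. This measurement matters most.

5. I will calculate the directional oxygen time as that distance divided by the in-hole etch rate, then add overetch. Enough mask has to remain for the fluorocarbon step that follows.

6. I will etch the oxide, strip the mask, and check that the contacts are open and on size.

A properly cleared plug need not harm the diameter. Any change in guide shape, fill or brush bake will mean measuring it again.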